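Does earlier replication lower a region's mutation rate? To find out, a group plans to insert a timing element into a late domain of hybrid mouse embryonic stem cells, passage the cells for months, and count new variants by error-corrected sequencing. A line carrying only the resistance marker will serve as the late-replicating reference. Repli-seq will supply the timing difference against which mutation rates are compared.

Measured timing reflects everything inserted, including the marker's transcription. Let D be edited-allele minus homolog log2(early/late). Then D(reference) = D(parental) + M, where M is the marker's effect. The reference therefore stays fully late only if M is near zero. Subtraction afterwards cannot restore a lost biological contrast.

Mouse PGK can make M positive. Human PGK generally keeps it near zero, provided the transcript is brief and terminated. Hence build both lines with sequence-confirmed human PGK, directed away from long genes. Since sites can differ, measure M in replicates before starting the passages.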